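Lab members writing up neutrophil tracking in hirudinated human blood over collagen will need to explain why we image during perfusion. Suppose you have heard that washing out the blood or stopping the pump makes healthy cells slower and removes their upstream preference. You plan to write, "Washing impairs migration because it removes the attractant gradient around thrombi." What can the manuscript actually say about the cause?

1. State the effect firmly, because it is known. After ten minutes of perfusion, washout at 200 s⁻¹ or stopped flow slows healthy neutrophils and removes their upstream bias.

2. Present explanations for the lost bias as possibilities. The cells probably follow attractant plumes from thrombi, and these might fade without fresh blood. Alternatively, the cells might need shear force, which stopping removes, or plasma factors, which buffer removes.

3. Discuss the slowing separately, because its cause is unclear.

4. Avoid crediting one component, since buffer simultaneously removes blood cells, removes plasma and lowers shear stress. Report the whole setup, including coating, hirudin, labeling and shear rate.

5. Justify any wash against a time-matched channel switched to more whole blood at the same shear rate. That channel must show the bias, and the wash must preserve both speed and direction.

Replace your sentence with this one: "We tracked neutrophils in whole blood flowing at 100 s⁻¹, because washout at 200 s⁻¹ or stopping flow slows them and abolishes their upstream bias."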